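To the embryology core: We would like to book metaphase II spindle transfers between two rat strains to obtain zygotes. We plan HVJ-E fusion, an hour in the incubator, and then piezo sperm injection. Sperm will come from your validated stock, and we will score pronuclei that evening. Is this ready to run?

Reply: Poor sperm would be most people's worry, but the validated stock covers that. My concern is the manipulation shortly before the eggs must perform. Living cells react to force, and can be altered before their test starts. One human line used for electrical recording, probably fragile through a stray mutation, blisters when pipetted and becomes hard to record from. Your aspiration and fusion could similarly cost zygotes, with the strains taking the blame.

Mouse eggs can be activated by transfer despite HVJ-E, resuming meiosis during the recovery hour without sperm. Not every lab finds this, and for rats it needs a pilot. Please compare your order with injecting first, followed immediately by cytochalasin B (start at 2.5 µM for 5–10 minutes), exchange, rapid fusion and washing. Match egg ages, include injection-only controls, and stain some transferred and untouched eggs for anaphase at the hour's end.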